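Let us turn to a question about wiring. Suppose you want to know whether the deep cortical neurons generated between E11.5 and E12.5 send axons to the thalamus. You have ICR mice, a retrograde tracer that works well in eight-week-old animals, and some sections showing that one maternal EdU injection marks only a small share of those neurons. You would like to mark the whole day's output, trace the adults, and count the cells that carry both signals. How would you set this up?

Most people would inject every four hours to catch every S phase, and they could end up with no adults to trace. On this day, that schedule can lose almost all pups to stillbirth or abandonment, although over half survive it a day earlier. So put survival first. Give 15 mg/kg four times, six hours apart. Expect about five times the labeling of one pulse, and check that at birth. Survival is not well quantified, so watch pilot litters through nursing, and space injections further if losses are heavy. Only then schedule your tracer surgeries.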